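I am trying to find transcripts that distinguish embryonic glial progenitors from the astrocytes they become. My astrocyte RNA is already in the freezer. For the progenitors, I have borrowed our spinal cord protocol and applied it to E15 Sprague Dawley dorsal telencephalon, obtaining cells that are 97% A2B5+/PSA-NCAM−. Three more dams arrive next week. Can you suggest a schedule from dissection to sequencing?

Ordinarily you would sort and lyse on the same day, but that would largely compare neurons with astrocytes. Postmitotic cortical neurons meet both of your sorting criteria and probably outnumber progenitors by three or four to one. Raising your 97% would leave that ratio intact.

On day zero, check the actual ratio with a βIII-tubulin stain, as it has not been widely confirmed. Put the remaining cells into fibronectin/laminin-coated dishes with serum-free DMEM/F12, N2-type supplements and bFGF at 10 ng/mL.

Over the next seven days at 37°C, split the cultures twice and carry forward only attached cells. Progenitors grow while the less adherent neurons wash away or die. Keep serum out, since it would turn your progenitors into astrocytes.

Around day seven, score 300 cells in a matching dish for βIII-tubulin. If none stain, rinse and extract RNA. Otherwise, consider one more split, keeping all replicates alike. Confirm A2B5, nestin and Sox2 expression and the absence of GFAP, and state in your paper that the progenitors were expanded in culture.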